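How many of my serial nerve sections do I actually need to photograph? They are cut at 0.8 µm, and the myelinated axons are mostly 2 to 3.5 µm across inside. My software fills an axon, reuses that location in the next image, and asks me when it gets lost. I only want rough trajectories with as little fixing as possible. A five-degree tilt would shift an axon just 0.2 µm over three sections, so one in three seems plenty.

**Best answer:** Photograph and trace them all. Your calculation assumes straight, regular tubes, but axons under about 4 µm are easily missed after slight bends, shape changes or alignment errors. Wider gaps increase misses per image faster than they reduce the number of images. Expect roughly a third more fixes overall with alternate sections, and nearly half again as many with your plan. Those estimates have narrow support, so before dropping anything, run the same typical axons through a short stretch at each spacing and compare the total fixes.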